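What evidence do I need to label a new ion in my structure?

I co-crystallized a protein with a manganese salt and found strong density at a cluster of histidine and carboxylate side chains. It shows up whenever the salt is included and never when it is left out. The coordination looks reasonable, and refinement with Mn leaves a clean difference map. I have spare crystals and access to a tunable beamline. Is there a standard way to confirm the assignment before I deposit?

A quick confirmation at the Mn edge could have you deposit a largely zinc site as pure manganese. Even a fifty-fifty site gives roughly a threefold jump there. Zinc from labware, reagents or the protein generally binds these side chains more tightly, and neither salt dependence nor clean refinement excludes it. The essential step is to measure the site at the competitors' edges too.

1. Take emission spectra at about 12 keV from crystals grown with and without the salt. They show which metals are present, though not where.
2. Scan every candidate's edge, always including zinc.
3. Using one crystal and a low dose, collect anomalous data on both sides of each edge. Use about 6.50 and 6.60 keV for Mn, 9.60 and 9.70 for Zn, and 7.07 and 7.17 if Fe is present.
4. Compute anomalous difference maps with identical phases and resolution. Heights in σ vary with noise, so scale to well-ordered sulfurs: A = f″(S) × site peak / mean sulfur peak. Take f″(S) as 0.8 for the Mn pair and 0.4 for the Zn pair.
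5. Fit the occupancies q to these equations:

   A(6.50) ≈ 0.5q(Mn) + 1.0q(Zn)

   A(6.60) ≈ 3.9q(Mn) + 1.0q(Zn)

   A(9.60) ≈ 2.1q(Mn) + 0.5q(Zn)

   A(9.70) ≈ 2.1q(Mn) + 3.9q(Zn)

6. Read the jumps, since manganese also gives a peak at 9.70 keV. If both edges jump, report a mixture with rough occupancies. Name one metal only if adequate data show no competitor jumping. Without such data, label the assignment provisional.
7. Grow the same crystal form with 1 mM MnCl₂ plus 10 µM ZnCl₂, and check that the relative zinc signal increases. Millimolar zinc may precipitate your protein.

There is little evidence on how common this is, so let your own data decide. They will not reveal where any zinc came from or which metal binds in vivo.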